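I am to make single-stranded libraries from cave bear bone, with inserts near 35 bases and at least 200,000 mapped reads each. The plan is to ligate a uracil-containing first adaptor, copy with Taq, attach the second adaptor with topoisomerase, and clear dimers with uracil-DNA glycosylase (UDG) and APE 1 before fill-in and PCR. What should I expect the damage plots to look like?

Noisy curves are the obvious worry, but 200,000 reads are ample for a damage profile.

What bothers me is that the sample sits through a cleanup aimed at something else. Such steps can take away whatever is vulnerable, which then seems never to have been there. A small RNA loosely held on ribosomes can fall off during lysis and centrifugation, and so appear free while the ribosomes look excellent.

My vulnerable component is uracil. Deaminated cytosines are uracils, and UDG can't tell them from the adaptor's. Doesn't the Taq copy protect me? No, because topoisomerase joins the second adaptor to the original strand, and the copy is finished only after digestion. So I will underestimate damage. The shape of the loss is something I have to know, since it is unexplained: the 3′ C-to-T rise essentially vanishes while the 5′ rise stays. With yield and mapping rate looking normal, I could end up doubting real bear DNA.

To keep both ends, I must drop the digestion. I'll order a short, HPLC-purified, 5′-phosphorylated adaptor with a dSpacer, a stable abasic analogue, replacing its uracil. I'll omit both enzymes, fill in at 72°C for five minutes before denaturing, and amplify with a uracil-tolerant polymerase. The dSpacer suppresses dimers less well at very low input, so a blank and a dilution series go first.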